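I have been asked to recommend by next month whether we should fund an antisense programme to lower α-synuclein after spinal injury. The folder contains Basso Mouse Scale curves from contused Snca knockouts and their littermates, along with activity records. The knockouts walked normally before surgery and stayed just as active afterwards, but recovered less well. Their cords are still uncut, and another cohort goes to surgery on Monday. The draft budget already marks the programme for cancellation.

I cannot base cancellation on these curves. Injury may expose a compensated weakness in dopamine signalling, leaving knockouts roughly two points behind even with more surviving axons. Normal activity does not exclude this.

Monday's cohort can test it. On days 7 and 14, I will have both genotypes scored, given the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally or randomized vehicle, and rescored 15 minutes later by the same blinded raters. The agonist bypasses dopamine release. I will calculate post-injection minus pre-injection scores, test the genotype-by-treatment interaction, and compare 10 minutes of movement time with and without drug.

A temporary gain restricted to knockouts, without extra activity, would suggest surviving but underdriven circuits and weaken the case for cancellation. No gain would leave damage, dosing and other transmitters unresolved. Evidence for this challenge is thin, so those vehicle groups matter.

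Meanwhile, I will request axon and neuron counts from the stored cords. Even rescue would not establish therapeutic benefit, so full funding should depend on testing temporary suppression after injury.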